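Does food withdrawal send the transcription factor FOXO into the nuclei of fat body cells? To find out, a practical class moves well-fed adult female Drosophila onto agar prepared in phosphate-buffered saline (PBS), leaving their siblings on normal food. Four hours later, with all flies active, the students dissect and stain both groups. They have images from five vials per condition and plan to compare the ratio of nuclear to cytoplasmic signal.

**Question 1. When can starving flies on PBS agar mislead?**

It misleads when survival is taken to show how long energy reserves can last, because flies on PBS may die before their stores require it. Those deaths can also hide lipid changes that emerge after about five days. Such work calls for 2% agar with the buffer, salts and trace metals of the defined holidic diet.

**Question 2. Does that concern affect this class?**

It does not. The flies were dissected after four hours, long before starvation deaths begin, and nobody is inferring anything from survival. The students are looking at an acute signalling response, for which conventional PBS agar serves well.

**Question 3. How should they proceed?**

They should follow their plan. Working blind to treatment, they subtract background, divide nuclear by cytoplasmic intensity, and average first within flies and then within vials. They can compare the two sets of vial means with a t test. A higher ratio in the unfed group supports nuclear accumulation of FOXO early in fasting.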